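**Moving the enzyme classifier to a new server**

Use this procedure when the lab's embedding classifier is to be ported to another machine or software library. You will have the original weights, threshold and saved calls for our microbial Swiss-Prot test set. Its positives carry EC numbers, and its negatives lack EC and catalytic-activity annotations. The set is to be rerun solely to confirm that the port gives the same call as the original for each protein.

1. **Confirm what the run is meant to show.** Negatives like ours need attention when positive calls are read as errors on true nonenzymes. Only around 60% of well-annotated microbial Swiss-Prot proteins selected this way have support for a noncatalytic role, and some have current evidence of catalysis. That reading requires grading them by their current annotations and comparing predictions between grades. A port check asks only whether two runs agree, which does not depend on the labels being biologically right. Proceed without grading.

2. **Load the archived sequences unchanged.** Do not refresh the records or remove entries that look like enzymes. Both versions must receive the same input for a difference to be attributed to the port.

3. **Run with the original weights, preprocessing and threshold.** Changing any of these can alter calls even when the new installation works properly.

4. **Match the outputs by accession.** Check that each protein appears exactly once in each file, since reordered or missing rows can spoil the comparison.

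5. **Compare the calls protein by protein.** Agreement is the number of identical calls divided by the number of proteins. Matching totals are insufficient, because changes in opposite directions can cancel. A negative flagged by both versions counts as agreement, whatever that protein does in the cell.

6. **Trace any mismatch through the software.** Compare the input, embedding and predicted probability to find where the runs diverge. The label plays no part in computing a call, so it cannot explain the difference. Fix the cause and rerun.

7. **Record the outcome as agreement between implementations.** Include both software versions so that someone else can repeat the check. When the calls match, sign off the port and put it into service.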